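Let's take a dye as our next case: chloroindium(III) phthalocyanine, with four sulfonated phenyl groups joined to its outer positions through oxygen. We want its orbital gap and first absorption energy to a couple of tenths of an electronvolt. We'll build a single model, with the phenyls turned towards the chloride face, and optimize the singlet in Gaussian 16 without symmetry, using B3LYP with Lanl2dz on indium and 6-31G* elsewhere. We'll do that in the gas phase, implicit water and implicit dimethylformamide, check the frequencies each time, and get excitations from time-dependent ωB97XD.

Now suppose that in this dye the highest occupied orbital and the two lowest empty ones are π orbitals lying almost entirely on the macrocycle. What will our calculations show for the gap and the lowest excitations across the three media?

The gap and lowest excitations respond to the energy difference between macrocycle π orbitals. Side-group orientation could alter that difference through oxygen conjugation or local electric fields, but it would need to contribute about 0.2 eV to matter. Fields move orbitals occupying the same ring largely together, so rotating the phenyls should contribute only roughly a few hundredths of an electronvolt. One conformer is adequate.

Poorly stabilised sulfonate anions could put side-group orbitals at the frontier in the gas phase. If the ring were not setting the gap, the signs would be a small, strongly solvent-dependent gap and possibly weak charge-transfer transitions. The stated localisation excludes that orbital ordering, and ωB97XD suppresses spuriously low charge-transfer states.

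The calculations should therefore give nearly the same B3LYP gap in all three media, roughly 2.1 eV, even if the individual orbital energies shift considerably. The lowest excitations will be a strong, nearly degenerate π to π* pair, the Q band, at roughly 1.8 to 1.9 eV. Water and dimethylformamide should be almost indistinguishable, with a red shift from the gas phase of about 0.1 eV or less.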